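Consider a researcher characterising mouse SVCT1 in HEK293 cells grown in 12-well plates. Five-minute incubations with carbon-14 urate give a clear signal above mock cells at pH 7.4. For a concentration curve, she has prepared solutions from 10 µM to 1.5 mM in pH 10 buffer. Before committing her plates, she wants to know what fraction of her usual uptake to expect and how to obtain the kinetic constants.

She should expect approximately all of it. Since urate's second pKa is near 10, it seems reasonable to halve the estimate and deduct something more for stress. Yet brief SVCT1 uptake does not follow that arithmetic. The explanation is unknown, and the tolerance does not demonstrate dianion transport.

Small pH effects have not been excluded, so her first plate should compare 10 µM urate in neutral Krebs–Ringer buffer with a sodium-matched version containing 20 mM CAPS at pH 10, within the linear uptake period. Clearance is cellular radioactivity per milligram per minute divided by radioactivity per microlitre of medium. After mock subtraction at each pH, she estimates the ratio of clearances and its confidence interval.

A ratio near unity, with intact monolayers, lets her exploit urate's greater alkaline solubility across the whole series. Clearance multiplied by concentration gives v, which is fitted to Vmax × S/(Km + S). The resulting constants describe pH 10. A substantially altered ratio would instead restrict her to reporting clearance at concentrations soluble at pH 7.4.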